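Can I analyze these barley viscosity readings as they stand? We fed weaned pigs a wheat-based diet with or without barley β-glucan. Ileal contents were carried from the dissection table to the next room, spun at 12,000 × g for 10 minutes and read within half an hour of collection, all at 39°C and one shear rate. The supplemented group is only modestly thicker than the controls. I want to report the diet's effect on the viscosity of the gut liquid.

A hasty answer would blame the modest difference on hidden β-glucan and replace your readings with heated ones. That would exchange a physiological measurement for one that may not represent the animal.

The worry is real for digesta that has been frozen. Freezing and gentle thawing can mask almost the entire β-glucan effect, probably through aggregation, although the mechanism is unproven. With such material, you measure supernatant both unheated and after 10 minutes at 80°C in a sealed tube. You heat the controls too, because they also thicken.

Your samples, however, went from pig to instrument within half an hour. They were never frozen, so there is no freezing loss to recover. Go ahead with the ordinary analysis.

1. Confirm from your records that both groups had the same spin and similar handling times, and that every reading was within the cone's working range.
2. Average any repeat readings to give one value per pig. If diets were assigned by pen, treat the pen as the experimental unit.
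3. Plot the values. If their spread grows with the mean, analyze their logarithms or fit a gamma model with a log link.
4. Calculate the effect as supplemented viscosity minus control viscosity, using the unheated readings you have, and give a confidence interval. If you back-transform a difference in logs, label it as a ratio.
5. State the time from collection to measurement, the centrifuge settings, the shear rate and the temperature. Readings at 39°C will be lower than readings of the same liquid at 20°C, which matters when comparing published values.

Describe the outcome as supernatant viscosity, since centrifuging removes any contribution from insoluble particles. Within that limit, fresh, unheated digesta is the preferred material for your question, and a modest difference is a perfectly reportable result.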